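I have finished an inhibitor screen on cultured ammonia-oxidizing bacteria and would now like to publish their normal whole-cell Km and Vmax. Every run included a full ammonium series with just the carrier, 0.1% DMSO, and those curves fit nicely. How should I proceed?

Your curves came from cells exposed to DMSO, which at 0.1% can depress both parameters by around 10% to a third despite normal growth. Nitrosospira multiformis appears more affected than Nitrosomonas europaea. Labs disagree, so check your strains.

Divide about four independent washed cultures between medium with and without DMSO, and run both to saturation at identical pH and temperature. Publish the solvent-free values. Reuse your controls only if the 95% intervals for the paired Km and Vmax ratios both meet your tolerance. Until then, label them solvent-specific and probably low.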